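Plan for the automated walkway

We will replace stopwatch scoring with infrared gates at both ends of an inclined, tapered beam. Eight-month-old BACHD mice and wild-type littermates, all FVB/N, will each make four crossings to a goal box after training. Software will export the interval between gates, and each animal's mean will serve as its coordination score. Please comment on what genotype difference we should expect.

Be prepared for the transgenics to have the shorter intervals. From 2 to 12 months, BACHD mice on this background can cross a rising, narrowing beam faster than littermates while slipping more, and they fall earlier from the rotarod. Gates will time the crossing precisely, but they can't see a foot slip, so your software could award the best scores to the impaired animals.

Labs don't all get the same direction, so check it at this age on your walkway, using a two-sided test. Add a camera, have someone unaware of genotype score pauses, slips, slides and falls, and put the same mice on the rotarod.

Shorter intervals with extra errors or a rotarod deficit would show that gate time alone misleads. Equal intervals with extra errors would show that it misses the deficit. If the transgenics are slower even after pauses are subtracted, the ordinary reading is reasonable.

Keep the gates, but label their output as crossing time, and judge coordination from time, errors and rotarod latency together.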